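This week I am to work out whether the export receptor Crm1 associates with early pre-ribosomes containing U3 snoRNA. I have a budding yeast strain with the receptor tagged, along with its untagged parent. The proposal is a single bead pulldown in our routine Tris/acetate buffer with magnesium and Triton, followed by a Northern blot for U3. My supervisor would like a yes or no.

A "no" requires seeing bait plus the known cargoes, 20S and 27S, because our routine buffer can miss Crm1-bound pre-ribosomes entirely. Phosphate/NP-40 gives both, and 35S, without Ran being added, possibly by sparing Ran-GTP.

If I see only bait, I'll split fresh extracts between ours and the full recipe: 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium orthovanadate, protease inhibitors and 0.2% NP-40 Alternative. After matching bait recovery, I'll score U3 only where those cargoes exceed the untagged parent's background.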